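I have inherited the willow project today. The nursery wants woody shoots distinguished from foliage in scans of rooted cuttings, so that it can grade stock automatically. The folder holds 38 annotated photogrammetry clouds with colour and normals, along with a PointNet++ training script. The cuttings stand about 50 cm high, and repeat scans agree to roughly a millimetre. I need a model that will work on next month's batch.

What stands out is that I have only 38 plants, but each point carries two clues besides position. The network could memorise where these particular shoots sit. If I make position unreliable, bark colour and surface direction will still be available.

My instinct would be to jitter by a millimetre and keep the thin shoots intact. That leaves every layout recognisable, though, and may gain nothing. The useful amount could be 2-5 cm, which will look dreadful but might bring a dozen or so points of shoot F1.

I will set aside validation and test cuttings, normalise height to one, and keep the normals from the clean surfaces. Each training load gets new Gaussian noise on every coordinate, with σ of 0, 0.02, 0.04, 0.08 or 0.12. I must check that the script neither clips the noise nor recomputes normals afterwards.

I will average shoot F1 across seeds on unjittered validation clouds, push higher if it is still rising, and settle inside the plateau. The memorisation explanation is untested and willow may behave differently, so the test cuttings get the last word.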